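Overexpression in fruit fly clock cells is meant to reveal whether a particular protein governs when flies are active. Yet unrelated proteins can also shift activity between day and night, possibly by straining protein upkeep. The parental flies used as controls overproduce nothing, so they hide this.

Antibody staining is meant to identify cell types. In older mouse marrow cultures, however, mast cells bind antibodies indiscriminately, probably through their granules. A tube without the antibodies cannot show this, and the cells are misclassified.

Both controls remove an entire material, so its generic effects pass for specific ones.

**Exercise**

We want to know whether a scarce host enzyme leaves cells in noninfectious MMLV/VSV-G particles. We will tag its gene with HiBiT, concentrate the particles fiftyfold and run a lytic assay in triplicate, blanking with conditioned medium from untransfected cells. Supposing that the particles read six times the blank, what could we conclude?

**Solution**

This blank also lacks far more than the feature under test, so anything else in the sample can claim credit. The tag corresponds to the fly protein's identity or the antibody's specificity, and the particles to the material carrying it. An enzyme that is absent could appear present.

Untagged MMLV/VSV-G particles do give lytic signal that medium misses, possibly because their proteins weakly complement the detection protein, LgBiT. We could therefore conclude nothing yet about the enzyme. Obtain about three independent particle preparations from untagged cells, concentrate them identically, and match inputs by p30 capsid ELISA. Claim detection only if the tagged reading exceeds their mean by more than three of their standard deviations, and confirm a weak positive by immunoblot.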